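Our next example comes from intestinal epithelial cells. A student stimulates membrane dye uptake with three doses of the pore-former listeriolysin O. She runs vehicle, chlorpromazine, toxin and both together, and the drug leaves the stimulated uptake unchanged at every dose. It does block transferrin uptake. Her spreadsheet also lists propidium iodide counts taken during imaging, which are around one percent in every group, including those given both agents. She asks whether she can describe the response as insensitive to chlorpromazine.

She should accept the negative result and finish her analysis as planned.

When would we hesitate? We would do so if a pore-former and an inhibitor had only been shown to be harmless separately. Together they can injure cells, and dye entering through leaks or repair might then cover up a real block. We would have to measure permeabilization in the combination and try lower toxin doses. That warning rests on narrow evidence, from pneumolysin in glia, and the mechanism has not been established.

But look at her spreadsheet. Cells given both agents were as intact as the controls while uptake was being recorded, and comfortably below the working limit of about five percent. Added damage does not explain her result, and she has no reason to search for a gentler dose.

So let us walk through the ordinary analysis. First, she divides each fluorescence trace by its own initial value. Second, she divides each toxin trace by its partner without toxin. That means toxin alone goes over vehicle, and toxin plus chlorpromazine goes over chlorpromazine alone. Third, she takes the area under each ratio curve. Fourth, she compares those areas with and without drug, dose by dose, within each experiment. Finally, she presents them beside the transferrin result, which shows that the drug worked, and the counts she already has.

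She can then write that chlorpromazine did not reduce toxin-stimulated membrane uptake in intact cells across the tested doses. That is real evidence in favor of a clathrin-independent route. To make the broader claim firmly, she would want unrelated, validated perturbations, such as potassium depletion, to fail in intact cells as well. And because she followed membrane dye, the entry of the toxin itself remains a separate question. For the question she actually asked, the answer is yes.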